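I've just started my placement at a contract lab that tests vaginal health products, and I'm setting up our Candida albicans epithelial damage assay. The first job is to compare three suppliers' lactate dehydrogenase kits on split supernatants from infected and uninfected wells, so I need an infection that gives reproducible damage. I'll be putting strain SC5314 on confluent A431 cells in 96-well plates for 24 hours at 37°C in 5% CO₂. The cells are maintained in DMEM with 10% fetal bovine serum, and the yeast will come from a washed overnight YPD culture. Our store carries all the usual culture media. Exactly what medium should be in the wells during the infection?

Whatever goes into these wells has to support hyphal invasion, keep uninfected cells healthy, and then serve as the sample matrix for three different kits. Serum is my first concern, because it brings its own lactate dehydrogenase, raising background by an amount that varies between lots. Do I need it for filamentation? SC5314 forms hyphae readily in tissue culture medium at 37°C with CO₂, and confluent A431 cells should tolerate a day without serum, so it can go.

Simply using serum-free DMEM is tempting, since the cells already know it. But many formulations contain pyruvate, and these kits generally measure lactate oxidation, which pyruvate inhibits as the reaction product. The suppression could differ with each supplier's substrate concentration and sample dilution, so I might rank kits partly on their tolerance of my medium. Standard DMEM also contains 3.7 g/L bicarbonate, which runs somewhat alkaline under 5% CO₂.

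RPMI 1640 normally has no pyruvate, its 2 g/L bicarbonate suits this incubator, and it supports strong hyphal growth. Its 2 g/L glucose should sustain the uninfected monolayer for 24 hours. The fungus will draw it down in infected wells, but with a fixed inoculum that should be consistent. Could switching media itself injure the cells? I expect little over one day, and the uninfected wells experience the same switch. Phenol red can add background to colorimetric readings, and omitting it costs nothing. YPD carryover is already handled by washing the yeast.

I'll use serum-free, phenol-red-free RPMI 1640 containing 2 mM L-glutamine, 2 g/L glucose and 2 g/L sodium bicarbonate, without pyruvate or antifungals, for the inoculum and all infected, uninfected and blank wells. I'll rinse the monolayers with it first to remove residual serum. I'm confident this will support clear, reproducible damage.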